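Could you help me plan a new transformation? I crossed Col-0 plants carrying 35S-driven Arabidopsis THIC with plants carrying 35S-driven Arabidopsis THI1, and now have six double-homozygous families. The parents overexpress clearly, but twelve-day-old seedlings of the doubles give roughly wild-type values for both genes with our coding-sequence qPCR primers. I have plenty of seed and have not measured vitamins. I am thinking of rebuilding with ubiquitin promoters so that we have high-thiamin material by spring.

Hold off on rebuilding, because you may already have that material. Doubles can contain over ten times the usual free thiamin with ordinary transcript totals. The likely reason is that boosting both pathway branches lowers native expression, and your primers add native and introduced messages together. Native THIC responds to thiamin pyrophosphate (TPP) through a riboswitch, and THI1 can also decline despite lacking one. Single-gene plants gain little vitamin, which fits the obvious overexpression in your parents.

First, sow the six families, the parents, and Col-0. Take tissue for RNA and chemistry from each plate at one set time of day.

Next, add the measurement that matters most: a qPCR for each transgene, directed at a transcribed stretch found only in its construct. Verify that Col-0 gives nothing. Calibrate these assays to a weak confirmed overexpressor, and repeat the totals against Col-0. Subtraction across those two scales is meaningless. Native repression remains an inference from sparse seedling data, so check it with primers in native-only untranslated regions.

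Then quantify free thiamin, its monophosphate, TPP, and the precursors HMP and HET by LC–MS/MS, with half of every extract treated with phosphatase. The increase after treatment gives the phosphorylated pools. The three untreated vitamers should add up, in moles, to the treated thiamin value, which is total B1.

Report both free thiamin and total B1. About nine tenths of wild-type B1 is TPP, so a dramatic rise in free thiamin means a much smaller total gain, or none if TPP drops.

Finally, advance families with active transgenes and improved vitamin content. High HET with depleted HMP points to inadequate pyrimidine supply, while missing transgene RNA with wild-type metabolites points to silencing. Meanwhile, record all six as possibly expressing, with thiamin possibly much elevated, pending measurement.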